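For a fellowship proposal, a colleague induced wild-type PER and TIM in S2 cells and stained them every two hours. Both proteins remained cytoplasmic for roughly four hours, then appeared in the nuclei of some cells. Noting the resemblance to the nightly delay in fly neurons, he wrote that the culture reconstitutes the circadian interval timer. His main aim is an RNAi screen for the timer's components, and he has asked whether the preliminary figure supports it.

He should repeat the experiment with and without co-transfected full-length importin α1 before building an aim on it. Entry depends on this importin binding TIM, which brings PER along, and its supply appears to differ among S2 sublines. A shortage could produce his figure. The screen might then mostly recover genes affecting transport capacity, although extra importin does not seem to change period in flies.

Matched wells should receive inducible PER and TIM plus either a fixed amount of constitutive importin plasmid or empty vector. About two days later, he should heat-shock for 30 minutes at 37°C, then sample hourly from zero to four hours and again at six and eight. At least 100 cells per condition need blind scoring, with nuclear and uniform staining tallied separately.

If entry advances, the proposal should say that import capacity contributes to the lag. Until then, it should acknowledge low importin as a plausible, unproven explanation and drop the timer claim. A regulated delay may still exist, but tying it to the clock will take experiments in pacemaker neurons.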